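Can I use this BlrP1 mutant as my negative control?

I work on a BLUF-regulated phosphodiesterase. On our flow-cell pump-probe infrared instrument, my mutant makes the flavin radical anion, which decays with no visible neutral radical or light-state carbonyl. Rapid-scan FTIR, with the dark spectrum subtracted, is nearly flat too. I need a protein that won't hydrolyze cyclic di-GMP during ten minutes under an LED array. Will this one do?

Best answer: You need to measure hydrolysis under that array first. A protein with those spectra could be about as efficient as wild type.

Your pump-probe instrument sees what one excitation achieves. The LEDs excite each molecule repeatedly, so a rarely formed state that survives for seconds can pile up. The FTIR looks like independent support, but it has its own blind spot: anything already switched on in your dark reference disappears on subtraction.

Start by taking a visible spectrum with the blue light left on, and overlay the dark one. Even a partial flavin red shift hints at a working protein.

Shift or no shift, run mutant and wild type in darkness and under continuous light at several substrate concentrations. Quench timed aliquots and quantify product by HPLC. Fit v = kcat[E][S]/(KM + [S]) and compare kcat, KM and their ratio. Check absolute dark rates too, as a raised one suggests pre-activation.

The precedent is slim and comes from a cyclase, so I can't give you odds. Use the mutant only if its measured hydrolysis is negligible.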